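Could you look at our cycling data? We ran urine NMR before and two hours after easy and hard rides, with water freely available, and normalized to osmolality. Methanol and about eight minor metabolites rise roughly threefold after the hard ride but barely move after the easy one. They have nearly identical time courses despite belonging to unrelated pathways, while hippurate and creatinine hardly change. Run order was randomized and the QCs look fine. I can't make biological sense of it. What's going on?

My best bet is that the normalization is creating the rise. If riders drank more after the hard ride, their urine at two hours could be about three times more dilute. Creatinine and hippurate dilute along with osmolality, so their ratios hold steady. Methanol equilibrates with body water, so its urinary concentration barely changes, and dividing by a third of the osmolality triples it.

The other eight may also be freely diffusing compounds, but since they are minor, I'd suspect they are near the quantification limit, where the fit returns a roughly constant baseline. A fixed contaminant from cups, tubes or buffer would behave the same way. Tight QCs would reveal none of this.

To check, plot osmolality and the raw concentrations by ride and time. Lower osmolality with flat raw values settles it. Then inspect those peaks in the most dilute spectra, and run water through the whole collection and preparation procedure. Report methanol unnormalized, drop anything comparable to the blank, and treat values below the quantification limit as censored. Switching to creatinine or probabilistic quotient normalization would keep the artifact.

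If osmolality didn't fall and the raw values really rise, look for something specific to the hard ride, such as gels, fruit drinks or different containers. Next time, standardize drinking and record void times and volumes so you can calculate excretion rates.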